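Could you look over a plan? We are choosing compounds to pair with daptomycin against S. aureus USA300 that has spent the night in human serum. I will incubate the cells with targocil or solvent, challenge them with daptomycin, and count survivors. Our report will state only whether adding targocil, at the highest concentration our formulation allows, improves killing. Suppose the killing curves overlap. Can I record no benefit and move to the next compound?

Yes, provided the replicates are precise enough to exclude a benefit you would care about.

Overlapping curves become a problem when they are used to dismiss wall teichoic acid (WTA) as a cause of survival. USA300 held in human serum for 16 hours roughly doubles its WTA without multiplying, and targocil at 128 µg/ml leaves the D-alanylated polymer above the broth level. Anyone making that causal claim needs to show that the rise was prevented.

Your report, however, asks only whether this compound helps at this concentration. Survivor counts answer that directly. Whether targocil blocks the rise completely, partly or not at all, the same curves give the same verdict, so you need neither a WTA extraction nor a different inhibitor.

Run solvent alone, targocil alone, daptomycin alone and the combination, using independent cultures and matched solvent. Count cells just before the challenge and at each sampling time, then compare log reductions with their confidence intervals. If the combination adds no useful killing, record no benefit under these conditions and move on.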